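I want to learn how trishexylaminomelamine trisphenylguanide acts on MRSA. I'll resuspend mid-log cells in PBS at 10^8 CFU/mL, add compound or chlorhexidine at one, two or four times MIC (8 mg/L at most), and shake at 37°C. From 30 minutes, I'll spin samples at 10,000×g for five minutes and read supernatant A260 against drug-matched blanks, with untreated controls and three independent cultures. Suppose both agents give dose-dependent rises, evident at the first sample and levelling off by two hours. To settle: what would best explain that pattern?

Supernatant A260 mainly reports nucleotides, nucleic acids and related material that an intact cytoplasmic membrane keeps inside. Spinning removes the cells, drug-matched blanks account for the compound's own absorbance, and untreated controls show spontaneous leakage in PBS. A rise above those controls therefore means that treated cells are losing their contents.

Could the compound kill by another route, with the contents escaping only afterwards? For that to explain the pattern, cells would have to die and break open in appreciable numbers within 30 minutes. Blocking protein, RNA or DNA synthesis generally leaves the membrane intact over that period, and a dead staphylococcus does not promptly fall apart. Lysis from inhibited wall synthesis depends largely on growth, which is minimal in PBS. Secondary autolysis would also tend to show a lag and continue over hours. Here release is already evident at the first sample and is complete by about two hours, so leakage after an unrelated death is a poor fit.

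The concentrations are relevant too. At one to four times MIC, and no more than 8 mg/L, the effect occurs in the range where the compound inhibits growth. Greater release at higher doses fits more extensive permeabilisation, while the plateau fits depletion of the readily released pool in affected cells.

Chlorhexidine, a cationic membrane-active agent, gives the same time course under the same conditions. The compound's structure suggests similar behaviour: its positively charged guanide groups can bind anionic lipids, and its hexyl and phenyl groups can enter the bilayer.

The best explanation is that the compound, like chlorhexidine, rapidly damages the MRSA cytoplasmic membrane in a dose-dependent way, allowing intracellular material to leak out.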